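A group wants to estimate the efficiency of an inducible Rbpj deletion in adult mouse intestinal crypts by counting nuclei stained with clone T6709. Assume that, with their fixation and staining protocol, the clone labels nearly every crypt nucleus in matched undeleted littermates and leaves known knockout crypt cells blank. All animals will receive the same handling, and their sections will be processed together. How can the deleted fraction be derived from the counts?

Most people would count unstained nuclei and correct for the few missed in controls, and here that is right.

The approach breaks down when intact cells are also blank. That happens with T6709 in resting adult mouse heart, where RBPJ is present and injury raises the clone's signal with little change in total-RBPJ staining. Outcomes differ among labs, so an untested preparation calls for comparison with a total-RBPJ antibody. In these crypts, however, the controls already show that T6709 separates the genotypes.

Let c be the positive fraction in undeleted controls, k the positive fraction in known knockout cells, and d the fraction of experimental cells that have lost RBPJ. The experimental positive fraction, p, is a mixture of the two populations:

p = (1 − d)c + dk.

Rearranging gives d = (c − p)/(c − k). With k at zero, d = 1 − p/c, and with c near one, the correction is small.

The group should keep T6709, carry both controls in each run, and report 1 − p/c for each mouse.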